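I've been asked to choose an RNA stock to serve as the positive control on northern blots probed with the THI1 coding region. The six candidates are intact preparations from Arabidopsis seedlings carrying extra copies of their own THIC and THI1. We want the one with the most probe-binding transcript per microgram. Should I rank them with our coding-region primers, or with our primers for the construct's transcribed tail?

The first assay pools two sources, and pooling can disguise what either is doing. Mice that switch choices after errors when attentive can seem to repeat them once their inattentive trials are included. Likewise, these plants can show ordinary transcript totals despite active transgenes and abundant free thiamin, apparently because native expression drops.

That may well be happening in my six stocks, but it would mislead me only if I were judging the transgenes or the vitamin. The probe binds native and transgenic RNA alike, so the sum is exactly what I need. If native RNA has fallen, there really is that much less to bind.

I'll reverse-transcribe equal amounts of RNA, run the coding-region primers, and pick the stock with the highest signal.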